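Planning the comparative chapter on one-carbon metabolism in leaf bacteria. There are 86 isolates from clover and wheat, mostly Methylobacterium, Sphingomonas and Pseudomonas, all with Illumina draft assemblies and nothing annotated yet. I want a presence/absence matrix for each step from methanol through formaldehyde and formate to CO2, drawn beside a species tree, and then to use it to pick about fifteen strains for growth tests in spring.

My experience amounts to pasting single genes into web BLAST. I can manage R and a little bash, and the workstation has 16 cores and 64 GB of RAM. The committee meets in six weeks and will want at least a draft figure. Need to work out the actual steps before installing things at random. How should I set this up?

I'd use Bakta for annotation, KofamScan for functions, GToTree for the species tree and ggtree in R for the figure. Install the command-line tools in separate conda environments, and try three genomes first. Your workstation is ample.

In week one, run CheckM2, keeping assemblies over 95% complete and under 5% contaminated, and write your gene list. Include mxaFI, xoxF and PQQ synthesis for methanol; fae, mtdB, mch and fhc, the glutathione route and fdhA for formaldehyde; and the formate dehydrogenases. Add serine cycle markers, because growth also requires assimilation.

Use weeks two and three for annotation and searches, with Methylorubrum extorquens AM1 and Pseudomonas putida KT2440 as methylotroph and non-methylotroph controls. MxaF, XoxF and the ExaA/Ped alcohol dehydrogenases are easily confused, so separate them on a tree with known references, using MAFFT and IQ-TREE.

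Likewise, align all catalytic subunit hits for molybdenum or tungsten formate dehydrogenases with E. coli FdhF and NuoG, a complex I subunit that resembles them but lacks the cofactor. Count only those with cysteine or selenocysteine at FdhF's metal-binding position 140, leaving fragments unresolved. Neighbouring nuo genes point to NuoG.

In week four, score each route as complete, partial or not detected, check surprising absences with tblastn, and plot with gheatmap. That leaves two weeks spare. If installation stalls, KBase offers annotation and trees in a browser.

Choose fifteen strains spanning genera, hosts and gene patterns, including close relatives that differ and a few predicted negatives. Test methanol with and without about 2 µM lanthanum, since XoxF needs a lanthanide.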